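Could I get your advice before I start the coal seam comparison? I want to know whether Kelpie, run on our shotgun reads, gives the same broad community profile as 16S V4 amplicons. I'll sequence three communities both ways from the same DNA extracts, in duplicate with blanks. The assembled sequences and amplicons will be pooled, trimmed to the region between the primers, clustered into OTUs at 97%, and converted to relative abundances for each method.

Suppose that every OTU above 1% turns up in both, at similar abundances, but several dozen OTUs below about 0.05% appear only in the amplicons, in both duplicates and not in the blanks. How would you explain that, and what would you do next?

It helps to compare how much evidence each method gets for a rare organism. With, say, 50,000 amplicon reads, an OTU at 0.05% gives 25 reads, which is easily detected. With 5 Gb of shotgun data and 4 Mb genomes, the same organism gets roughly 0.6-fold coverage, or perhaps one- to threefold over V4 allowing for multiple gene copies. Kelpie needs overlapping reads across the whole region, with enough support to distinguish them from errors, so it will often fail there. At 1%, coverage is twenty times higher and assembly should be comfortable. These figures are rough, but they put the detection limit about where you see it.

Clustering at 97% could hide assembly errors, since it tolerates about seven differences across 250 bases. However, errors that small would barely alter a broad profile, while larger ones would tend to create Kelpie-only OTUs or distort abundances. Clustering limits any claim about exact sequences, but it cannot plausibly manufacture agreement across all your abundant OTUs.

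Some rare amplicon OTUs could also be chimeras or cross-talk between samples, both of which can recur in duplicates. Clean blanks argue against reagent contamination but do not exclude chimeras. A few may be artefacts, but you needn't invoke them when real organisms at this abundance would be missed anyway.

I would read this as agreement on the broad profile, with amplicons reaching further into the rare tail because shotgun coverage runs out. Go ahead as planned. Afterwards, check the extra OTUs for chimeras and map the raw shotgun reads to them, expecting a few distinctive matches for some and none for others. Subsampling the shotgun reads should move the dropout threshold upwards, which would confirm the explanation. Report that threshold, and sequence more deeply only if the rare organisms matter to you.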